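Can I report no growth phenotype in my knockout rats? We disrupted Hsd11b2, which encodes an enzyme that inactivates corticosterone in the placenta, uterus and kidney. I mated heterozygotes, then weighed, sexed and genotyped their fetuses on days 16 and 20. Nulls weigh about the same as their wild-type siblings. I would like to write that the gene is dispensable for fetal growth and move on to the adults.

Best answer: "Dispensable" would be wrong if the whole litter is growing abnormally. Your wild types share a heterozygous mother with mutant siblings, so their hormone exposure may also have changed. Anything that shifts all siblings equally disappears when you subtract one from another.

Breed a new round of intercrosses alongside wild-type × wild-type pairs from your colony, matching dams for age and parity. Call the mean null weight N, the wild-type sibling mean L, and the mean from wild-type parents W. Then N − L is the fetal genotype effect, L − W is the shared effect of the cross, and N − W is the total. So far you have measured only the first.

Fit each day separately with cross, genotype, sex and litter size, plus a random litter effect. Dams are your replicates between crosses, so use your existing between-litter variance to choose their number.

The evidence for this concern comes from Dio3 in one mouse strain, and your rats may differ. If L − W is near zero with a narrow confidence interval, sibling controls suffice for weight.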